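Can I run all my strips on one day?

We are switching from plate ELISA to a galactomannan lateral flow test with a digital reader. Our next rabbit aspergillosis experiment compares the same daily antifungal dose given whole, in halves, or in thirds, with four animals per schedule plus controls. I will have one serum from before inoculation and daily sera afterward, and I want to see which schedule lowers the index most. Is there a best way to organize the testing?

**Best answer:** Most people would freeze everything, run it blinded at the end, and subtract each baseline. However, some rabbits have high galactomannan readings before infection and stay high. They look like nonresponders, and subtraction is unreliable because the background masks change, especially near the reader's ceiling. Changing assay format gives no assurance against this. Two such animals in one arm could make a good schedule look poor, while dropping them halves the arm.

Run the baseline strips while you can still replace rabbits. Test during acclimatization, before catheter surgery. Fix a cutoff beforehand, starting from 0.5 and checking it against uninfected animals on your reader. Confirm positives on fresh blood and replace those that persist. Test again within a day before inoculation, and randomize only after seeing the numbers. Everything collected later can wait for your blinded batch.

To enroll N rabbits when a fraction p fail, expect to screen N/(1 − p). The cause and frequency are poorly established, and your colony may be unaffected, so estimate p from your first shipment.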